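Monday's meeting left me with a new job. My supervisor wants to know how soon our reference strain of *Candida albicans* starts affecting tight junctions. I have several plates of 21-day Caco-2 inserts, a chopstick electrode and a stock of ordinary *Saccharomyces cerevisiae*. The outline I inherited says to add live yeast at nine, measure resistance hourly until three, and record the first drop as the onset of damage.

I should time the damage with Lucifer Yellow flux and junction proteins. The inherited schedule covers exactly the six hours in which live yeast tend to drive resistance up regardless of what the junctions are doing. I could watch it climb all day while ZO-1 and occludin were disappearing. The growing yeast deposit may itself resist current, but nobody has proved that, and I have no sound number to subtract.

First, I'll use the electrode to reject poor monolayers before inoculating. Then I'll set up medium controls and both species at 0.1 and 10 yeast per cell. If harmless *Saccharomyces* also raises resistance, and more yeast raise it further, that points to a nonspecific response.

The dye goes on top with the yeast, at 1 mg/mL. I'll read the bottom compartment straight away and every hour, using 425 nm excitation and 540 nm emission. Three o'clock is too soon to stop. I need seven hours at minimum, and a pilot to choose the final time.

Even healthy cells let a little through, so my result is 100 × (treated F(t) − F(0)) / (control F(t) − F(0)), where F is basal fluorescence. Anything dependably over 100 is leakage, and under 100 favours tightening. I mustn't call the early hours safe just because the dye hasn't built up yet.

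Spare inserts will provide membrane-enriched extracts at two, four and six hours for ZO-1 and occludin blots. I'll also stain ZO-1 and look for broken, widened or zigzag outlines. A cell-death assay must cover the same period, since dead cells would let dye through too. If proteins and flux tell one story and resistance another, I'll go with the first two, though a later resistance drop would still be informative.

Should we ask about secreted factors, I can use the electrode again, comparing sterile-filtered supernatant with pH-matched medium on addition and about 90 minutes afterwards.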